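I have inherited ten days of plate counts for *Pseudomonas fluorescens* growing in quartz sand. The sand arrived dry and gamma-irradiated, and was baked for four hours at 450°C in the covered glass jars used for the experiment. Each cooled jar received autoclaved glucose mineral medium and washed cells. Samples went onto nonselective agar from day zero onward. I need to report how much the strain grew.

Could some of these colonies have come from the sand? That problem arises when dry material is only irradiated, leaving tolerant cells that regrow after wetting. This sand spent four hours at 450°C in its final jars, which neither cells nor spores survive, and the medium was autoclaved. There were no residents left to regrow.

I will therefore count the colonies as the inoculant, express the counts per gram of dry sand and calculate log2(final count/day-zero count) for each jar. My report will give the mean net doublings and their standard deviation.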